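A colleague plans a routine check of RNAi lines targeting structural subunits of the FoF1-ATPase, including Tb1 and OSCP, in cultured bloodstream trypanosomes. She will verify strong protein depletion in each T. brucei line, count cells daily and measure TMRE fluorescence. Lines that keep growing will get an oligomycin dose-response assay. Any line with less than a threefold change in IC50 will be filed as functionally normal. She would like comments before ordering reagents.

The plan is liable to file defective lines as normal. More than 90% of Tb1 or OSCP can disappear without altering growth or TMRE staining, and the accompanying oligomycin shift, around twofold, sits below her cutoff.

She should order carboxyatractyloside, an inhibitor of the ADP/ATP carrier that feeds the enzyme. The same knockdowns lower its IC50 by a factor of ten or more. For each line she should run induced and uninduced viability curves spanning 0.98 to 4000 µM, express the result as uninduced IC50 over induced IC50, and judge it against parental cells with and without inducer.

Carrier protein is also roughly halved in these knockdowns. If that reduction is what drives the extra sensitivity, a line lacking only carrier could score as a hit too. Each hit therefore needs a carrier blot and a blue native immunoblot. Any line with milder depletion or normal carrier levels should get oligomycin as well, and be blotted before it is dismissed.

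I would approve the plan with carboxyatractyloside as the main probe, and with ATPase loss recorded only when native blots show fewer monomers and dimers and more free F1.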